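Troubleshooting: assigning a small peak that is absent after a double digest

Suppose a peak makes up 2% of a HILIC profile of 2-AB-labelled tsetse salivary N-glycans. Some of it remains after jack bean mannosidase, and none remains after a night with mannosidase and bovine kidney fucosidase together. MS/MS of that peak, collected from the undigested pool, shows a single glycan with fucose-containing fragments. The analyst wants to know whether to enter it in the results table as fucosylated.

Fragment spectra of undigested material describe a glycan before any exoglycosidase has touched it. Fucose established that way stands regardless of what a digest later does, so the ordinary reading of this peak is correct.

Trouble arises when disappearance from the double digest is the only evidence. Minor tsetse salivary glycans with terminal GlcNAc and no fucose can partly withstand mannosidase, then vanish in an overnight incubation that includes bovine kidney fucosidase. Counting those inflates the fucosylated total. Here, however, the fucose has been seen directly, and the peak holds a single glycan. Neither a side activity in the fucosidase nor more thorough mannose trimming could have affected that spectrum.

No further digest or enzyme test is needed for this call. Integrate the peak in the undigested HILIC profile, divide its area by the total glycan area, and record the MS/MS spectrum as the supporting evidence. Enter the peak as fucosylated and include its 2% in the total.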